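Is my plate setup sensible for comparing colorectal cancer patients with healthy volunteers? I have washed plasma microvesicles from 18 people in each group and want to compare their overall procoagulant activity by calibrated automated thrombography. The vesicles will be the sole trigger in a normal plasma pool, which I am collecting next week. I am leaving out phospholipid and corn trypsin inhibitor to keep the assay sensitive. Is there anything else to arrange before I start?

Yes, you also need to neutralize the pool's tissue factor pathway inhibitor (TFPI). Both omissions are right, but TFPI will probably leave many volunteer curves unfinished at 90 minutes, with poor duplicates, overstated peaks and no endogenous thrombin potential. Beating the blank does not make those samples measurable, and dropping them biases your controls upward.

Collect next week's blood in low-contact-activation citrate tubes, such as Sarstedt Monovette 0.106 M, to keep the blank flat. Discard the first tube, spin at 2,000 g for 15 minutes at room temperature, pool, respin and store at −80°C.

Give thawed plasma, including the calibrator's share, 15 minutes at 37°C with inhibitory anti-human TFPI antibodies. Titrate from 100 µg/mL. Mix 70 µL of it with 10 µL vesicles and 20 µL Tris-buffered saline containing 0.5% albumin. Warm for 10 minutes, add calcium and fluorogenic substrate, read for 90 minutes and compare peaks.

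The evidence is slim, particularly on tubes, so first check that treated blanks stay flat and volunteer curves finish.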